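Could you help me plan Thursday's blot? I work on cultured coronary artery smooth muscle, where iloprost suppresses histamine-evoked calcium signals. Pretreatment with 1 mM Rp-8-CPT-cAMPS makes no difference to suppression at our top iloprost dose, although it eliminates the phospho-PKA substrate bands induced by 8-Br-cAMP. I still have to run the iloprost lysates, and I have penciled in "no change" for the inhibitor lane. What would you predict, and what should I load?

Pencil in "weaker, but above basal." Calcium suppression may run on a small, saturated fraction of the cell's PKA, so it can remain complete while total substrate phosphorylation drops.

Load basal, iloprost and 8-Br-cAMP samples, each with and without antagonist, choosing stimulus doses that give similar uninhibited signals. Calculate inhibition as 1 − (increase over basal with antagonist)/(increase over basal without antagonist). Then repeat the calcium assay across a full iloprost curve, since your top dose could conceal a rightward shift of a few fold. The evidence for these sizes is narrow, so measure your own.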